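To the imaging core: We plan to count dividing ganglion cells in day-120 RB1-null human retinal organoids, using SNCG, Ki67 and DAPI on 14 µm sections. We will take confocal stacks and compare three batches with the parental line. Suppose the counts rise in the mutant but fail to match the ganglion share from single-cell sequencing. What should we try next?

Reply: Overlapping cells would be most people's first suspect, but your confocal stacks should separate those. I would look instead at letting one protein establish identity in abnormal tissue. A marker is exclusive only among the cells surveyed, and elsewhere other lineages may carry it. CD14, used to discard monocytes from blood samples, also discards real T cells from liver samples.

Since you use your marker to include cells, your error would be an overcount. In these organoids, proliferating cone precursors express SNCG, so ganglion cells can seem to multiply while their share actually falls.

Put RXRγ in your fourth channel, so that cone identity is read in the same cell. Another ganglion marker may be shared too, and a neighbouring section cannot identify the cells you counted. RXRγ labels some normal ganglion cells, so if it excludes control neurons, try CRX or OTX2 and confirm that it labels the tumor-like cells. The scheme hasn't been benchmarked, but should narrow the disagreement. Tally cone-positive cells separately, and score ganglion proliferation only among SNCG-positive, cone-negative candidates.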